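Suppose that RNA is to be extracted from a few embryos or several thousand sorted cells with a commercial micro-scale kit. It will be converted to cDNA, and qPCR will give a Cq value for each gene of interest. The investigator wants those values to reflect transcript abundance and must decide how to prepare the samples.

Signal comes from cDNA plus any amplifiable genomic DNA. Omitting reverse transcription isolates the DNA contribution. With G residual genomes, an ordinary gene offers about G templates, whereas an n-copy repeat offers nG and amplifies roughly log2(n) cycles earlier, exposing otherwise invisible residue.

Therefore, assay both in 2 ng of RNA without reverse transcription. A weak repeat signal alone means traces, while gene amplification calls for digestion and retesting.

Limited evidence favours starting with RNeasy Plus Micro, whose column removes nearly all DNA. RNAqueous Micro's DNase can leave more, even after another digest.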